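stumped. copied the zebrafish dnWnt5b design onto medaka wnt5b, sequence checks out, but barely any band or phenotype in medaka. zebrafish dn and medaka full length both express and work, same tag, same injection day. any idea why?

Most likely the zebrafish endpoint doesn't suit medaka, so the truncated protein misfolds and gets degraded. A cut that one ortholog tolerates can fail in another, even with the conserved cysteine retained. Your controls make the tag and injections unlikely culprits, and low protein is enough to explain the weak phenotype.

I'd work through it in this order.

1. Start three or four new truncations, ending roughly 10 and 20 residues either side of the current one. Use an AlphaFold model to find loops, but include a shorter cut even if it loses the conserved cysteine. Shortening can help one ortholog and hurt another, so you'll have to test which suits medaka. Put the stop directly after the cut and the tag after the signal peptide, since extra C-terminal residues can reduce activity.
2. Meanwhile, check the RNA, which is the next likeliest cause and the quickest to exclude. Assuming you inject mRNA, run it on a denaturing gel beside the two that work, confirm that linearization leaves the poly(A) signal attached, and remake it if in doubt. Similar levels by qPCR just after injection and at shield stage, relative to those controls, point to a protein or translation problem.
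3. Look for protein lost during extraction. Lyse a few embryos directly in hot, reducing SDS buffer, and blot your usual pellet too. Signal in the pellet or stuck in the well suggests aggregation.
4. Translate both dn mRNAs in reticulocyte lysate. Equal bands there, with equal RNA in embryos, point to degradation. If medaka is weak there too, compare its Kozak and UTRs with the full-length clone and rebuild from that backbone.
5. Inject the new truncations into siblings at equal doses beside your two working constructs. Screen for a band near full-length intensity and then for a short, broad axis that a little full-length wnt5b rescues, since a stable fragment isn't necessarily inhibitory.

I'd start that cloning now, as raising the dose mostly risks toxicity. If you just need to inhibit Wnt5b signaling in medaka, use the zebrafish dn that already works. Either way, back it up with wnt5b crispants, because too much and too little Wnt5b both disrupt convergent extension.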